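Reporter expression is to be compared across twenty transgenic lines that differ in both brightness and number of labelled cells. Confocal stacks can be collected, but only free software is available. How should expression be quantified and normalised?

Measure expression per cell in 3D, and report the number of labelled cells and their brightness separately, because total fluorescence confuses the two. Fiji, Cellpose and R will do everything for free.

- Prepare samples alike, matching age, sex and zygosity. Aim for eight to ten animals per line over at least three sessions, with lines mixed across sessions. Native fluorescence is preferable because staining adds variation.
- Set the microscope so that the brightest line is just below saturation, then hold all settings constant. Collect 12 or 16 bit stacks with steps of about 1 µm for nuclei. If dim lines vanish, add a second setting and calibrate the two using an intermediate line.
- Segment on an independent channel, such as DAPI or a cell-type marker, since segmenting the reporter misses dim cells and inflates the average. Check Cellpose against hand counts in a few bright and dim stacks.
- If the reporters target a known cell type, use its marker and compare counts with non-transgenic controls, since a sparse or blank line may have lost or altered those cells. Where marker and reporter are both missing, record the line as inconclusive instead of scoring zero.
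- Measure mean intensity per cell on raw stacks with Fiji's 3D ImageJ Suite, avoiding maximum projections. Subtract background measured in matching non-transgenic tissue, and call cells positive above the 99th percentile of those negative controls.
- Normalise to one reference line included in every session. DAPI is a poor denominator because it varies with ploidy and penetration, so control for signal loss by comparing similar depths instead.

For each animal, report the total and positive counts, the fraction of cells positive and the median intensity of positive cells. Plotting fraction against intensity shows which lines are broad, bright or both. Analyse log intensity before normalisation, with line as a fixed effect and session as a block, treating animals as the replicates and correcting for multiple comparisons.

If cells are too packed to segment, use labelled volume and background-subtracted integrated intensity within a fixed anatomical region. Pilot the whole pipeline on your brightest and dimmest lines first. With random insertions, remember that differences also reflect position and copy number.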